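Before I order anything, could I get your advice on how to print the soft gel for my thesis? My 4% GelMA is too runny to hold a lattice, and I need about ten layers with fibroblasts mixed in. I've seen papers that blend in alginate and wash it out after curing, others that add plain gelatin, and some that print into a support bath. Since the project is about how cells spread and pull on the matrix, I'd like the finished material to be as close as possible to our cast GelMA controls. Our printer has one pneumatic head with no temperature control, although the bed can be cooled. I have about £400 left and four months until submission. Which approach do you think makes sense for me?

I'd add plain gelatin. It's cheap, suits your cooled bed and mostly washes out at 37 °C, leaving something close to your controls. Alginate can linger and alter spreading, which is exactly what you're measuring.

- Start with 4% GelMA plus 3% gelatin (about 300 Bloom) and your usual photoinitiator, trying 2 to 5% gelatin without cells first.
- Mix in the cells at 37 °C, load the cartridge, and let it thicken at 20 to 22 °C for about 20 to 30 minutes, rolling it early on to stop settling. Keep that timing fixed, because temperature drift will be your main difficulty.
- Print through a 25G tapered tip at 5 to 10 mm/s onto a bed at 10 to 15 °C, using the lowest pressure that gives a smooth filament.
- Photocure straight away, then change the warm medium several times over the first day.

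GelMA cured cold usually ends up stiffer than GelMA cured warm, so cure your controls at the same temperature. Cast some of the blend too, and compare stiffness and spreading after washout to separate the effects of gelatin and printing.

If ten layers won't stand after two weeks of trying, move to a gelatin microparticle support bath. It handles runnier inks, but takes more tuning, and soft lattices are fragile to release.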